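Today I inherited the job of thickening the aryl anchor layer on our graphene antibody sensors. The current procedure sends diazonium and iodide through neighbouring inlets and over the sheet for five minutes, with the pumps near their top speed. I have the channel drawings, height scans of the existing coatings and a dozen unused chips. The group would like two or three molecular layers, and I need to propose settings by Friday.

My instinct is to slow the pumps right down, but that could leave a mere monolayer, since accumulating iodine appears to destroy the aryl radicals. I need the intermediate flow that keeps the most radicals at the surface. I'll set total flow to channel volume divided by 0.2 seconds, then also try a third of that and triple it, keeping durations equal. That starting point is tentative, especially on graphene, so AFM heights at matching positions will decide. I'll fix the winning flow and add layers by running longer.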